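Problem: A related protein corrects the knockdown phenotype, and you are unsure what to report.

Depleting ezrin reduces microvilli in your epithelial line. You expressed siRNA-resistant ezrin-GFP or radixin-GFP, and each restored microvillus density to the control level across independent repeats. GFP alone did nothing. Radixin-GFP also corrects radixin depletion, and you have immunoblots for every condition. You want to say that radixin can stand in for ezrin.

Solution: Report the substitution. The experiment you have supports it.

Fluorescent fusions become a problem when they fail to replace a paralog. A tag can leave a protein enough activity to rescue its own knockdown but too little to cover for its relative, so such a failure has to be retested with untagged protein. Here, radixin-GFP restored microvilli in ezrin-depleted cells. Whatever the tag may cost, the protein did the job, and you do not need new constructs for this claim.

Finish the analysis as usual. Confirm on your blots that endogenous ezrin stayed depleted in the rescued cells, and estimate how much radixin-GFP they made relative to endogenous radixin. Compare the rescue with both the GFP-only knockdown and control cells, using independent experiments as replicates.

Then write, "Radixin-GFP substituted for ezrin in maintaining microvillus density at the expression level tested." Keep the claim to that direction and readout. Whether ezrin replaces radixin, or radixin covers ezrin's other roles, needs separate measurements.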